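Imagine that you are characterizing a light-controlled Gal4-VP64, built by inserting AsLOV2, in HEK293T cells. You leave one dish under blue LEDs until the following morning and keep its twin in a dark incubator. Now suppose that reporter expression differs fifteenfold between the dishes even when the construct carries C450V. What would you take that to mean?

You might blame phototoxicity, but in this switch C450V can itself respond that strongly to a night of illumination. So can the lit mimic I532E/A536E, whereas Q513L doesn't. Not every lab sees the same thing, so test it. Repeat your exact exposure with C450V, Q513L, the parent and a version without AsLOV2, each with a dark twin. If that last version is flat and C450V moves, reject C450V as your control. Choose only a mutant whose output, lit or unlit, sits at the parent's dark level.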